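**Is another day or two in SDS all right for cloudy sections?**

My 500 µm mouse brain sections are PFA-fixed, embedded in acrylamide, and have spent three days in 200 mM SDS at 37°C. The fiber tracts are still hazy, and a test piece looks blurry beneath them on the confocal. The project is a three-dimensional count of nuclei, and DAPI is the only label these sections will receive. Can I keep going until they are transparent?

Your only label is DAPI, so yes, keep clearing until the haze goes.

Extra time in SDS is a concern when sections like yours are destined for antibodies. Immunolabeling tends to be best after one to two days and reaches less deeply by three, probably because protein epitopes are damaged. Labs report mixed results on that, so anyone using antibodies should check each one's staining depth across several clearing times.

DAPI is a small dye that binds DNA and needs no protein epitope. It can look normal even after antibody labeling has deteriorated. Your blur beneath the fiber tracts points to light scattering, which further lipid removal should reduce, so transparency is a sensible endpoint for you.

Return the sections to fresh solution and inspect them daily. Once they are clear, wash out the SDS for a day in PBS with 0.2% Triton X-100, stain, and equilibrate in your usual refractive index matching medium. Check in one full stack that nuclei are distinct from top to bottom, then count.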